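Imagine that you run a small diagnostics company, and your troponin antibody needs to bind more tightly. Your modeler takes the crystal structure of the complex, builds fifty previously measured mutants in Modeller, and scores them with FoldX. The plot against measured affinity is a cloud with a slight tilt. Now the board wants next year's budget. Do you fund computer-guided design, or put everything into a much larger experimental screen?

You can't write that budget yet, because two programs made that cloud. One placed the atoms and the other judged them. You can minimize, repair side chains and average all day, and the first program's consistent mistakes may remain.

So ask for twenty models per mutant from Rosetta and twenty from Modeller, everything else unchanged. Plot average scores against RT ln Kd, and verify the better route on mutants excluded from the comparison. The correlation might double, or barely move, since we have little evidence on how widely this applies. Then allocate the money.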